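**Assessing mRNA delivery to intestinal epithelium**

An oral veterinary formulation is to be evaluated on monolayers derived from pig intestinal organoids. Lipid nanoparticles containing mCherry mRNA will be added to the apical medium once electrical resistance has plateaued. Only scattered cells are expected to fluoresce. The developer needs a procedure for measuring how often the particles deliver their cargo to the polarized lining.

Image before relying on a bulk count. In tonsil cultures exposed apically to B cells carrying Epstein-Barr virus, rare positives can sit atop a sealed sheet; with nanoparticles, this is a risk to check. Stain nuclei and ZO-1, and use orthogonal confocal sections to tally positives sharing the junctional belt apart from those above it. If they are integrated, keep the bulk count. If they overlie it, remember that epithelia can expel cells, and use untreated inserts, earlier images and apical washes to decide whether to credit them as delivery to the lining.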